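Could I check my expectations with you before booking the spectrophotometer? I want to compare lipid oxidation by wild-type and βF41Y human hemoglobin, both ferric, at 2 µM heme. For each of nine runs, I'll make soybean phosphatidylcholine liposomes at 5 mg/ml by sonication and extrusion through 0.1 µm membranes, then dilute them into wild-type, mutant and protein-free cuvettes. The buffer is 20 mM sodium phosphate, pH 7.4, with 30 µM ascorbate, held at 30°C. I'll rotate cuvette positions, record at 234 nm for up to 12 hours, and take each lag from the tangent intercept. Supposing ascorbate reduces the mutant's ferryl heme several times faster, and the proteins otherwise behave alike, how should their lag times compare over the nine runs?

Let me start with what sets the lag. Ferric hemoglobin reacts with traces of lipid hydroperoxide to form ferryl heme, which attacks more lipid and generates more peroxide. Ascorbate holds that cycle back by reducing the ferryl species. If the mutant is reduced several times faster, it spends less time in that state, so peroxide builds more slowly and the rise at 234 nm comes later.

Could liposome variation obscure this? Starting peroxide levels will differ between preparations, and that could move the lags considerably from run to run. But each preparation supplies both proteins, so an easily oxidized batch shortens both lags without reversing their order. Rotating the cuvettes also evens out position effects. I'd analyse the nine pairs as within-run log ratios, with the protein-free traces showing background oxidation.

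The lag needn't scale directly with the reduction rate, since ascorbate supply and lipid radical chemistry also contribute. Expect the absolute times to wander, with βF41Y showing the longer lag in most or all of the nine runs.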